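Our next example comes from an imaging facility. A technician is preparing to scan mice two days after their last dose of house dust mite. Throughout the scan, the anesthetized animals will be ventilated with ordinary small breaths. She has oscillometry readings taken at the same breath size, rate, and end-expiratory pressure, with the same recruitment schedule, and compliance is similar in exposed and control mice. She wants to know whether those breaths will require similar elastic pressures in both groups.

She can trust her readings for this purpose. Trouble arises when someone takes normal oscillometry to mean normal compliance over the lung's entire range. Inflate mite-exposed lungs fully from a degassed state, and compliance can prove about 35% low.

But her scan uses only the small breaths she has already measured, under matching conditions. Oscillometric compliance, Crs, is therefore the relevant quantity. She should divide tidal volume by each animal's Crs to obtain the elastic pressure swing, expect similar values between groups, and monitor airway pressure as usual.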